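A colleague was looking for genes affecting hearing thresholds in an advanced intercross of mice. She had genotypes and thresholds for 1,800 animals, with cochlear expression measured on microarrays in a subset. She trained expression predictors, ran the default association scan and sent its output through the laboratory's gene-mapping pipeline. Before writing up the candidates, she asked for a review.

A list written now could omit genes whose alleles impair hearing only in homozygotes. The default scan is additive, and a fully recessive allele at frequency one third retains only about half its chi-square signal. Regressing thresholds on predicted expression would remain additive too.

Her array predictors can stay. She should change the GWAS statistics they receive, since dosage weights and recessive tests can mark the same haplotype.

She should add mixed-model scans coded 1/0/0 and 0/0/1, accounting for relatedness and requiring minor allele and tested homozygote frequencies over 0.5%. After choosing the lower P value per variant and reversing 1/0/0 effects, she should compare peaks. Where recessive coding wins, its unthresholded statistics belong in both S-PrediXcan and coloc.abf, with windows sized to the cross's linkage disequilibrium.

Bonferroni-significant genes with PP.H4 above 0.8 then merit conditional analysis and genotype plots. The approach is unvalidated in this design and choosing codings flatters P values, so she should inspect inflation outside the peaks. Long haplotypes may leave neighbouring genes inseparable.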